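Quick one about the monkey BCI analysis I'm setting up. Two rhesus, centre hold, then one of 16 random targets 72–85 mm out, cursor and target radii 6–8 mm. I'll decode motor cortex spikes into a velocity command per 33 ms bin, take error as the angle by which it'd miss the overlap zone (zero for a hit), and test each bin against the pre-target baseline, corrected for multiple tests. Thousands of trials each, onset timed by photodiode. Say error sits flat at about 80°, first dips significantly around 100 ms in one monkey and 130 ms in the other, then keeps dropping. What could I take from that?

I'd first check whether 80° makes sense as a baseline. A command unrelated to the target misses its centre by 90° on average. With combined radii of 12–16 mm at 72–85 mm, the overlap zone extends roughly 8–13° to either side, so chance should be about 80°. That fits a monkey with no advance knowledge of the target.

Could scoring from the edge create or shift the dip? The allowance grows as the cursor approaches, so error could fall without better aiming. But at onset the cursor is still near the centre, and even a 5 mm advance adds under a degree. Undirected drift would largely cancel across targets, while consistent movement towards the target already requires target information. The allowance is otherwise the same before and after onset, so I don't expect it to move the latency.

I also wonder how exact the first significant bin is. A gradual change crosses the threshold somewhat after it begins, and any causal smoothing in the decoder adds delay. With thousands of trials the threshold lag should be small, but the two monkeys differ by only one bin.

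I'd conclude that motor cortex activity carries decodable target direction by about 100 ms and 130 ms after appearance, which is physiologically reasonable, and that aim then improves as the command develops. I'd report these as the latencies of the decoded command, at 33 ms resolution, allowing that the earliest neural response may come slightly sooner. I wouldn't read much into the difference between animals.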